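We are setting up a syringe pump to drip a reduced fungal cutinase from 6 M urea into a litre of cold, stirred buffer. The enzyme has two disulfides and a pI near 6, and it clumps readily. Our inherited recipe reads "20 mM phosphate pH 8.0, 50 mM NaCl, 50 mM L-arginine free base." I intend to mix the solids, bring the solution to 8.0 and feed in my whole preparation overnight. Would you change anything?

Hold back the acid. The free base takes this buffer to about pH 10–10.5, and that alkalinity may help prevent clumping. Set the phosphate and salt to 8.0 first, add 8.71 g/L arginine, and record the cold pH without correcting it. Titrate a separate portion to 8.0 with HCl. Drip a little protein into each, centrifuge, assay at one pH, and scale up whichever yields more total activity. The evidence comes from one protein, so this check matters. Because alkali can damage proteins, use fresh urea and keep exposure cold and short.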